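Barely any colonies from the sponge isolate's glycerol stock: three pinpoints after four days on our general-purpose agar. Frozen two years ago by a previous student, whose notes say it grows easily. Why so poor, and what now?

I suspect the agar before the stock. Assuming this came from a marine sponge, general-purpose agar probably has too little sodium, magnesium and calcium, and "grows easily" may well have meant on marine agar. Try Marine Agar 2216, or your usual medium made with artificial seawater, and check the student's notes or thesis for the original conditions.

There are two other likely contributors:

- The incubation may be too warm or too short. Many sponge isolates prefer 20 to 25 °C, fail at 37 °C and need a week or more after freezing.
- The stock may have lost viability. Two years at a steady minus 80 °C is normally fine, but thawing or storage at minus 20 °C can kill most cells. A larger inoculum and recovery in broth give survivors their best chance.

Keep the vial on dry ice and scrape a generous amount into about 0.5 mL of Marine Broth. Spread 100 µL each on marine agar and your current agar, then add the remainder to 5 mL of Marine Broth with gentle shaking. Incubate at the recorded temperature, or about 22 °C, for up to two weeks, with the plates bagged against drying. Plenty of colonies on marine agar alone means the medium was the problem, while few on both points towards the stock. In that case, plate the broth once it clouds, try half-strength marine medium at full seawater salinity with 0.1% sodium pyruvate, and look for a duplicate vial.

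Keep your present plate and restreak the three pinpoints separately onto marine agar. They could be survivors or contaminants, so confirm whatever you recover by 16S sequencing against the original record. Then freeze several fresh vials in Marine Broth with 20% glycerol, leaving one untouched as a master.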